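See growth signalling in a stretched mouse muscle, and you might declare its bath adequate. You could be wrong. In simple buffer with glucose and amino acids, the signal rises without a detectable rise in protein synthesis. Complete medium supports both, possibly by supplying more nutrients. One sign of activity, then, can't certify that tissue has all it needs.

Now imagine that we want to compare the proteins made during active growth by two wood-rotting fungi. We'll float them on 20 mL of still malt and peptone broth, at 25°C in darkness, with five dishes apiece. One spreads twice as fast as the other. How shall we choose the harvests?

It's tempting to trust visible activity again, though it can persist through a shortage. Spreading is our version of the muscle's signal, and the proteins are what may suffer. But our bath deteriorates as the fungus feeds, so starting rich won't settle things. We could label one species a poor producer just because it ran short.

In shallow rye broth, oomycetes can remove half the free amino acids at one-fifth coverage, and keep gaining mass after removing the rest. Suspect that here, but calibrate afresh. Assay spent broth across colony sizes against an uninoculated sample, following amino acids and anything that might run out sooner. Harvest each fungus with roughly half or more left, and confirm that in every dish.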